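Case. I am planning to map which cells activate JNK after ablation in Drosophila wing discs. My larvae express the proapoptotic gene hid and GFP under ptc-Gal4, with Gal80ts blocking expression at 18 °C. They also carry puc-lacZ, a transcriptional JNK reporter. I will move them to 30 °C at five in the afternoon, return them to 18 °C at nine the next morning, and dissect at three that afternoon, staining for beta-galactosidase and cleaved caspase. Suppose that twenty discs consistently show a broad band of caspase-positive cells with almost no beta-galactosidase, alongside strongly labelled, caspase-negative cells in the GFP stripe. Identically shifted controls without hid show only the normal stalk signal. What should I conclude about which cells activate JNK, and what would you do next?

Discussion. The tempting reading is that survivors activate JNK and dying cells don't, so let's consider what each cell had to do to become labelled.

After five o'clock, Gal80 takes some hours to lose its hold, and Hid accumulates. A cell that then activates JNK must transcribe puc-lacZ and translate enough beta-galactosidase to stain. Meanwhile, Hid is releasing caspases, which are known to shut down translation and dismantle the cell. A rapidly dying cell could have strong JNK activity and never make much reporter. A resistant neighbour has the rest of the sixteen hours, plus six hours of recovery, to accumulate a stable protein. At dissection, you would see unlabelled corpses beside bright survivors even if both had activated JNK.

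Could the heat or the puc insertion alone explain the signal? Your shifted controls argue against that. Failed staining doesn't fit the bright cells in the same discs, and twenty consistent discs make chance unlikely. However, consistency cannot remove a bias that operates in every disc. GFP doesn't settle things either, since it shows that the driver was active without telling us how much Hid a cell experienced.

Blocking death with p35 might give the doomed cells time to report, but undead wing disc cells are known to sustain JNK signalling themselves, so we could create the result we were seeking. Earlier lacZ staining alone would still depend on translation outrunning death. We need a readout that requires no new protein.

I would conclude fairly confidently that surviving cells in the stripe activated JNK at some point, while leaving the dying cells' status open. Next, fix discs every three hours or so during the warm shift, alongside your no-hid controls, and stain for phosphorylated JNK and cleaved caspase, scoring intact GFP cells as caspase first appears. Because that antibody can be unreliable, include discs with the upstream kinase Hemipterous depleted to establish specificity. A specific signal in those early dying cells would show that your afternoon map had missed them.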